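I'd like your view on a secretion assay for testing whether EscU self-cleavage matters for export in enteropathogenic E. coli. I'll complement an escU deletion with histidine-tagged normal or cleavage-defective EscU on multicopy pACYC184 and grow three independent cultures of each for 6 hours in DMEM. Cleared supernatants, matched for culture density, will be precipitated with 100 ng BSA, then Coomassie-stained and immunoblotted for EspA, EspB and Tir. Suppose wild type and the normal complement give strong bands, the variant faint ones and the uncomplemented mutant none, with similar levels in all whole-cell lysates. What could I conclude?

Let's start with the faint bands. Could extra EscU, a membrane protein, make the cells leak? The deletion strain shows that background release is undetectable, though it lacks that extra protein. But pACYC184 has only a modest copy number, and both complements share it, so we have little reason to expect appreciable lysis. Leakage would also add signal, so it couldn't explain the variant's drop. A broad cellular protein pattern on our Coomassie gel would reveal gross lysis, and a DnaK blot would be a more sensitive check.

Next, could the variant simply have less to export, or could we have lost its pellet? Similar lysate levels argue against poor substrate production. Density matching and carrier make a large, strain-specific loss across three cultures unlikely. The His tag also lets us confirm that the variant accumulates uncleaved.

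So we can conclude that EscU is required for detectable export, that the tagged protein works, and that blocking self-cleavage strongly impairs secretion of EspA, EspB and Tir. The faint bands most likely represent residual type III secretion, meaning that cleavage is needed for efficient export while the variant retains some function.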